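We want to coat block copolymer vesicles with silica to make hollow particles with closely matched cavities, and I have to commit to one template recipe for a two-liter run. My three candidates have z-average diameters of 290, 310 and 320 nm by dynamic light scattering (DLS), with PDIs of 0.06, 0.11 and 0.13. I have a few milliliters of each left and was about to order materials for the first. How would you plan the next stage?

Hold the order until you have measured the templates' radius spread, because the cavities will inherit it. Those PDIs cannot choose a recipe. DLS weights particles by scattered intensity, reacts strongly to occasional aggregates and does not identify shape. It is useful for flagging very broad material, but your first recipe could be the least uniform of these three. Do not put √PDI in the cavity specification, as it may overstate or understate the width.

1. Send all three for transmission electron microscopy (TEM). Set aside any with a substantial population of small spheres, which could become coated particles without the intended cavity. X-ray fitting alone can miss them.

2. Run small-angle X-ray scattering on uncoated dispersions at about 1% w/w. Ask for coverage below the first minimum, q ≈ π/R, with R measured to the membrane center. For you, that means comfortably below 0.02 nm⁻¹. Repeated fringes suggest uniform radii, whereas the dip near 2π/T reports the wall thickness T.

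3. Use a vesicle model giving R and T their own Gaussian distributions. Set the stabilizer's radius of gyration to Rg = √(contour length × Kuhn length/6). Account for instrumental smearing, or a good template may look broad. Clustered or multiwalled vesicles require a different model.

4. Scale up the recipe with clean micrographs and the smallest σR/R, meaning radius standard deviation over mean. This matters most. Hope for about 15%, and reformulate if everything is around 30%. These guides rest on limited evidence, so coat a small portion and check its cavities against your tolerance.

5. Calculate the outer diameter, 2(R + T/2 + 2Rg), and compare it with your z-average. DLS tends to read high for broad samples, although a match confirms only size.

If you cannot get X-ray time, size several hundred vesicles per recipe by cryo-TEM, which avoids deformation from drying.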